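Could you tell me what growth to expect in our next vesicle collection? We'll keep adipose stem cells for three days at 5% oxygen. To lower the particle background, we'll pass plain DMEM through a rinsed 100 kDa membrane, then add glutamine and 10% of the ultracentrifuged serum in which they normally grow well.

Putting part of a culture's food through a size barrier raises the question of what stays behind with the particles. If anything the cells need is large, or travels on something large, it can be lost as well. That's why serum filtered at 100 kDa, stripped of most of its protein and much growth factor activity, can slow stem cells even at 10% without hurting viability.

But there has to be protein in the liquid being filtered, and plain DMEM has none. Its salts, glucose, amino acids and vitamins are far below the cutoff and pass freely. Your growth factors arrive afterwards, in serum that never touches that membrane. Expect whatever growth this serum normally supports at 5% oxygen, and go ahead in the order you describe: filter the DMEM, supplement it, and collect on day three.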